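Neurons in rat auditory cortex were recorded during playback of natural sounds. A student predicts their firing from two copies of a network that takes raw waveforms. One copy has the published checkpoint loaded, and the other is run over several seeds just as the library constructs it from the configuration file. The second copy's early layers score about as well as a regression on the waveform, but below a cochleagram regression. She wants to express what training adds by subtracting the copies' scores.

Each score depends on what the features make linearly available about the sound. Write the trained score as T, the score at default initialization as U, and the control's score as C. The measured gap is then T − C = (T − U) + (U − C).

The last term inflates the gap when a control has lost information that an untrained network would retain, as can happen after permuting trained weights. Here the control comes straight from the constructor and never held trained values. Thus C estimates U, the last term vanishes apart from seed variation, and her subtraction is correct.

The cochleagram's lead does not change this. Cortical firing largely follows energy in frequency bands, which is a nonlinear function of the waveform. A cochleagram supplies that transformation, while random layers need not. The relevant check is against the network's own input, and her early layers pass it.

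She should report T − C, averaged over seeds, alongside the best validated spectrogram baseline. Part of that real gain probably reflects learning something like a spectrogram.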